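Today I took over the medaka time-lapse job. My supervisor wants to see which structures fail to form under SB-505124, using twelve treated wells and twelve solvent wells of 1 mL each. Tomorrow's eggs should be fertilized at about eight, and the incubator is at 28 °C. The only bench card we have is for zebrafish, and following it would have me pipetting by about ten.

At ten they will still be cleaving, and medaka dosed that young are liable to disintegrate. I cannot borrow the card's timing. Instead I will inspect them between two and four, pick out the blastulae and treat before gastrulation starts. Each treated well needs only 7.5 µM, so 0.75 µL of 10 mM stock, left in throughout filming. I am looking for embryos that hold together but lose somites, develop serious neural malformations and frequently become cyclopic. The early losses are poorly characterized, so I will tally any breakups in both groups.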